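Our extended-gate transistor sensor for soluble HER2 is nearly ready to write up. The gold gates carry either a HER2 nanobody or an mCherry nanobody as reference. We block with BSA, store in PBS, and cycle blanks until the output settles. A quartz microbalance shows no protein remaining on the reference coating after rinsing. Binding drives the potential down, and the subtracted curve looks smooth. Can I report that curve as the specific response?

What stands out is that your evidence for an inert reference comes from blanks and retained mass. Neither measures its potential after protein exposure. Proteins can touch a BSA-blocked nanobody gate, rinse off, and leave its potential raised. Subtracting that would exaggerate your downward response, and even a few millivolts would count.

First replot each gate's change from baseline separately. Unless the reference stays within blank noise across all HER2 concentrations and HER2-free matrix, repeat with fresh gates, **storing both kinds overnight at 4 °C in 10 nM lysozyme in 1× PBS**.

Afterward, rinse with PBS, incubate in blank sample buffer for 15 minutes at room temperature, then rinse and record baselines in 0.001× PBS. Use 15-minute sample incubations at physiological salt, rinsing and reading identically.

Support for this recipe is limited, so compare treated and untreated references yourself. You want a flat reference and a sensing gate that follows HER2 but ignores unrelated proteins. Lysozyme can associate with acidic targets, so try other dilute protein blockers if the response suffers.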